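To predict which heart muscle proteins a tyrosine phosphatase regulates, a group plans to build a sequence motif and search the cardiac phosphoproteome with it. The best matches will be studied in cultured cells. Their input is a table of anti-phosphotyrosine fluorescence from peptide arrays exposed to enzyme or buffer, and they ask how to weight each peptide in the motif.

Let d be the fraction of peptide dephosphorylated and m the fraction of the remainder covered by enzyme. If fluorescence tracks accessible phosphate, treated / buffer = (1 − d)(1 − m), so loss = d + m(1 − d). Weighting by loss could therefore yield a binding motif and misdirect the search.

A matched inactive mutant removes the enzyme's catalysis, but its m may be larger, so subtraction fails. Use it to test catalytic dependence, detect retained enzyme by antibody, and strip all slides with urea to reduce m. Weight by persistent loss only after HPLC confirms product from soluble top hits.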